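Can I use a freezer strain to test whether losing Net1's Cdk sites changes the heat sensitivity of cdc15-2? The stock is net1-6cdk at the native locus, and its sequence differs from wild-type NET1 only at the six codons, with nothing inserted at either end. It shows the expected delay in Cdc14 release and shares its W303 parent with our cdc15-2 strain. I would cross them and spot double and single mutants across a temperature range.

Your allele has nothing inserted at either end, and that settles it. Trouble arises when an interaction is credited to substitutions in a tagged allele. A Myc-tagged net1-6cdk reportedly worsens cdc15-2, although the untagged allele suppresses it, and whether the tag or a hidden strain difference is responsible remains open.

You already have just the intended changes in a matched background, so there is nothing to rebuild. Go ahead with the cross, spot tenfold dilutions of doubles beside singles, and report the result as the interaction of the substitutions.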